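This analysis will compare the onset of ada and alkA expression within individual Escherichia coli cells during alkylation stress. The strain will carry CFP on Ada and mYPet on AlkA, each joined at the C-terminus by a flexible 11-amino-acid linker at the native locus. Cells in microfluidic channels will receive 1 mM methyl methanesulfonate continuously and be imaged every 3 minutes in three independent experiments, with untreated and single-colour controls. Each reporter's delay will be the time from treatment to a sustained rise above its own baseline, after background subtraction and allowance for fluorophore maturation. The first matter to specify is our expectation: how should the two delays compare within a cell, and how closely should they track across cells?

I start from the fact that both promoters respond to methylated Ada. An uninduced cell holds very few Ada molecules, sometimes none, so it may wait a long, random time before positive feedback takes off. Once that happens, the same rising pool of activator reaches ada and alkA. AlkA has no separate feedback switch to wait for.

If I imagine getting the wrong answer with clean controls, my first suspect is the Ada tag, since neither untreated nor single-colour cells show that the fusion behaves like native Ada. The insertion could also disturb alkB, immediately downstream. However, the methyl acceptor that switches on transcription lies in the N-terminal domain, and the tag sits on a flexible linker at the other end. A partial defect or altered repair would mainly shift both delays together. To separate them, it would have to impair one promoter severely and spare the other, which seems unlikely, especially if both reporters induce strongly.

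My second suspect is detection. CFP is dimmer than mYPet and sits on more autofluorescence, so it could cross its threshold later even after maturation is allowed for. That could make AlkA appear to lead. But Ada rises steeply and by orders of magnitude, so I would expect an offset of roughly a few frames, compared with differences between cells of tens of minutes or more. That limits claims about which gene fires first, while leaving the tracking largely intact.

I would therefore expect the two delays to be about equal within a cell and strongly positively correlated across cells, lying near a line of slope one. Early cells should turn on both genes early, and cells that wait a generation or longer for Ada should wait for AlkA too. I would not interpret a small constant offset as a biological order of activation.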